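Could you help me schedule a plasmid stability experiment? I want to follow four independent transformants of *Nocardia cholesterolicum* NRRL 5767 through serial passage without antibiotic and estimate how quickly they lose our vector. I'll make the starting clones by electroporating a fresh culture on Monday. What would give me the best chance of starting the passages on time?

The usual preparation keeps every wash ice-cold, but in this strain it yields so few transformants that you may have no clones to passage. Room-temperature preparations yield many more, although the reason remains unsettled. On Monday, wash three times with deionized water and once with 10% glycerol, keeping both at room temperature. Put the final glycerol suspension on ice and pulse immediately with several micrograms of vector. Plan for tens of colonies. However good the suspension looks, set the first passage date only when you have four PCR-confirmed clones.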